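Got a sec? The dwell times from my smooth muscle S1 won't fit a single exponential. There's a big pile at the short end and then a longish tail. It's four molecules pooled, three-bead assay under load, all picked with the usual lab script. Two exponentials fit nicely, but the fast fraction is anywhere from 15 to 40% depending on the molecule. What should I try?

Try splitting the events by force and molecule first. Smooth muscle myosin detachment is load sensitive, so pooled loads shouldn't give one exponential, and different loads on each molecule could explain your changing fast fraction.

1. Mixed loads are likeliest. Separate assisting from resisting events and fit k(F) = k0 exp(-Fd/kBT) by maximum likelihood, allowing for dead time. Then subtract the dead time from each dwell and multiply by its predicted rate. If those values follow one exponential with a mean of one, you don't need a second population.

2. The script may be picking noise or chopping up long events, which varies with dumbbell tension. Inspect 30 short events and run it on a trace away from the pedestal. If they look spurious, increase pretension and use separate entry and exit thresholds. Under isometric feedback, brief covariance rises can still split events. Your myosin may not do this, so check for gaps shorter than twice the covariance window where motor bead force doesn't return to baseline, and merge across those before filtering or measuring events.

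3. A second head could be stretching the tail. Look for stepwise force changes in long events, and dilute the S1 if more than about one pedestal in three is active.

If the fast phase survives, record without applied load at about 10 µM and 1 mM ATP. Normal cycling events will lengthen at low ATP, whereas premature detachments won't. A real ATP-independent phase deserves its own component, with rates shared across molecules and fractions free to vary.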